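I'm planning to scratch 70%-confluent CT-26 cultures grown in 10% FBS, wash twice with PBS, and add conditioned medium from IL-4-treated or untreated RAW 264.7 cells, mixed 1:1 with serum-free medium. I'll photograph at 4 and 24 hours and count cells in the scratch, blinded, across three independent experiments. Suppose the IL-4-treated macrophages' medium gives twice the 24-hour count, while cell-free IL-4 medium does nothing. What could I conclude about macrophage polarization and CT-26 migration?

The cell-free control argues against leftover IL-4 acting alone, so the macrophages are contributing something. But could those extra cells be daughters? CT-26 doubles in roughly a day or less, and at 70% confluence there's room to divide. Reduced serum won't reliably stop that. Explaining the whole effect would take an extra doubling, which is a lot, but better growth and survival could supply a substantial share. I'd repeat with division blocked by mitomycin C, count unscratched wells in parallel, and confirm polarization with Arg1 or CD206.

For now, you could conclude that medium from IL-4-treated macrophages increases scratch repopulation, but you couldn't say how much of that is migration.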